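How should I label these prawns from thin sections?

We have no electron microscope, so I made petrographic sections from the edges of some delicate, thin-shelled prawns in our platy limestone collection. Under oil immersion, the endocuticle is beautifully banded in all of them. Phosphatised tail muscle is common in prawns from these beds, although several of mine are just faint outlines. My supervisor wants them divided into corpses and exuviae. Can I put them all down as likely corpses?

No, banding does not justify even "likely". The idea that moulting destroys inner lamination comes from thick-shelled lobsters, and prawn exuviae can retain it whichever microscope you use. Few have been examined, so nobody knows how often.

Since your beds routinely preserve muscle, inspect the whole fossils in ordinary light and at 365 nm. Any with muscle are corpses. Cuticle also glows, so check the faint ones by recording emission spectra from several spots of about one square millimetre through a 410 nm long-pass filter. Divide each spectrum by its maximum and compare it with known muscle and cuticle from your limestone.

A well-exposed body that matches only cuticle is a moult. You can be surer if its carapace is gone while the sternum, legs and pleon remain joined, provided the rock indicates calm water and quick covering. Corpses left exposed can lose carapaces too. Label the doubtful ones indeterminate.

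Afterwards, compare your sections between the two groups to see for yourself whether banding distinguishes anything in this species.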